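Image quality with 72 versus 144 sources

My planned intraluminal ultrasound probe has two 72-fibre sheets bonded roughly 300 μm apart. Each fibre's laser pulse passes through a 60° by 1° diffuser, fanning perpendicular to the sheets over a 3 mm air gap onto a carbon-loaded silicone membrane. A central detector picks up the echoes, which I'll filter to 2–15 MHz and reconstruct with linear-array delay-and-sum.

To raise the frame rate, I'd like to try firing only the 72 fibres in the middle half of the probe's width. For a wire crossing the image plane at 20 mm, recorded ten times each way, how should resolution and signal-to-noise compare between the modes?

I'm borrowing delay-and-sum from arrays whose elements lie on one line and radiate widely within the image plane, so I need to check both properties.

Could the two sheets see different slices? A 60° fan over 3 mm makes each source roughly 3.5 mm long in elevation. The 0.3 mm offset is under a tenth of that, and it adds at most about 2 μm of path at 20 mm, against a shortest wavelength of 100 μm. I can treat the sources as one line.

Do the outer sources reach the wire? Fibre divergence widens the spots despite the 1° diffuser specification. If they are roughly half a millimetre wide, they radiate broadly at a few megahertz but become directional near 15 MHz. The outer sources should still contribute, though less than the central ones, which softens the penalty for dropping them.

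Firing the middle 72 halves the aperture, and the single detector supplies no lateral focusing to compensate. I therefore expect the wire to look wider laterally, by up to about twofold, with essentially unchanged axial resolution because bandwidth sets that. Signal-to-noise should fall by about 3 dB for uncorrelated noise, or less if the outer contributions are weak. In return, the acquisition frame rate can double.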